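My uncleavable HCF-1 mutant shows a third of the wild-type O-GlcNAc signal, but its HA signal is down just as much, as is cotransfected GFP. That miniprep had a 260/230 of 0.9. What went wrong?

Most likely the mutant transfected poorly because the miniprep is dirty. GFP fell too, and O-GlcNAc per unit of HA is unchanged, so there is no sign of a glycosylation defect. A 260/230 of 0.9 suggests guanidine or other carryover, and minipreps can also contain endotoxin.

Prepare both plasmids side by side with an endotoxin-free midiprep kit, aiming for a 260/230 of about 2.0 or above. Ethanol precipitation is a quick fix for salt, but won't remove endotoxin. Check concentration by dye assay and supercoiling on a gel, then transfect equal amounts.

If GFP and HA recover, it was the prep. If both stay low, the mutant may be toxic, so use less plasmid, topped up with empty vector, and harvest earlier. Either way, normalize O-GlcNAc to immunoprecipitated HA.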